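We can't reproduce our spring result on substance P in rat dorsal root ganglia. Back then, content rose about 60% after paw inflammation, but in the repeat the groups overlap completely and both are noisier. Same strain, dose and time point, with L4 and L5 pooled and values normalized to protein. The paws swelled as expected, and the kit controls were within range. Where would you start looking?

I'd start with the dissection, since extra scatter in both groups suggests inconsistent sampling. Variable lengths of root and nerve add protein with relatively little substance P, and wrong levels or pooled sides dilute the response. Compare protein yields with spring's and recalculate per ganglion. Higher, more variable protein points to trimming. Next time, trace the sciatic nerve back to confirm levels, trim closely and keep sides separate.

Extraction comes next, because kit controls bypass it. Freeze ganglia immediately, heat in acetic acid, and check spike recovery and dilution parallelism. Reassay any stored spring extracts alongside the new ones to check for a kit lot effect.

If all that holds up, spring may have overestimated the effect, so repeat blinded, with group sizes based on the current variance.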